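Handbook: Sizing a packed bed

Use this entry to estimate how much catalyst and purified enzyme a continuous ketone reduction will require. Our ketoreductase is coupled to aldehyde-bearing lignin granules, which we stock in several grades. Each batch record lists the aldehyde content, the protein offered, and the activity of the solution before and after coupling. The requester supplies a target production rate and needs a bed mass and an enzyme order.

1. Assay washed granules before sizing anything. Enzyme that left the solution may be bound but inactive, so the batch record alone can undersize a bed tenfold or more.

2. Offer enzyme to granules whose aldehydes were first reduced with sodium borohydride. Substantial uptake shows that the lignin itself adsorbs protein.

3. Choose the grade by activity per gram, starting near 1.5 mmol/g aldehyde. Sparse grades can be far less active, probably because exposed hydrophobic backbone does more harm than extra bonds. Evidence for this is limited, so compare grades at 5 mg protein per gram and equal contact time.

4. If control uptake is strong and activity stays poor, try a polyethyleneimine coating to mask the backbone. Even then, expect to lose four fifths of the activity or more.

5. Calculate minimum bed mass (g) as target rate (µmol/min) / measured activity (U/g) under process conditions. Multiply by protein offered per gram to obtain the enzyme order.

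6. Confirm the estimate in a small column, because substrate depletion, diffusion and decay increase the requirement.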